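Native ion mobility mass spectrometry is meant to report how compact a protein is. However, its ammonium acetate buffer screens electrical attractions, so a disordered protein held together by opposite charges expands as the buffer concentration rises. A property credited to the sample can partly belong to the solution.

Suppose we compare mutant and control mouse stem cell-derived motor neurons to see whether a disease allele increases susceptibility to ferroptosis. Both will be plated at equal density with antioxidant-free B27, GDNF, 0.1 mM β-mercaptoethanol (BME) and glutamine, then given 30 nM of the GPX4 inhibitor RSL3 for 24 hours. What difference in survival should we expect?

Both samples sit in a large, unvaried excess of one additive, whose incidental effects can therefore pass for their own properties. BME corresponds to the spray buffer, and survival to protein shape, although the chemistry differs. Possibly neither line will die, and a real vulnerability will be dismissed.

BME can block killing by RSL3 even with antioxidant-free B27, although GPX4 lies downstream of the cysteine that BME supplies. Not every lab finds this, so measure it. Unlike a buffer, this additive can often be dropped altogether.

1. Divide each line between media with and without BME, exchanging the medium completely and preparing drug in the matching medium.
2. Verify that vehicle-treated cells stay healthy.
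3. Titrate RSL3 twofold from about 2 µM to below 1 nM, normalising to each medium's own vehicle wells and blanks.
4. Confirm rescue by 1 µM ferrostatin-1, and compare genotypes by their BME-free EC50s.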